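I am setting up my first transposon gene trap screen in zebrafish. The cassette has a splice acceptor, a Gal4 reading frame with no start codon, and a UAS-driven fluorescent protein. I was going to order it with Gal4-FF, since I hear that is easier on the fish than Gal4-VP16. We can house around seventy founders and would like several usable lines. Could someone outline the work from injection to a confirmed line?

Order it with Gal4-VP16, and consider a weaker activator only after comparing the two in injected embryos.

In your design, Gal4 is made only as a fusion at the trapped gene's expression level. Gal4-FF is probably too weak to detect under those conditions, and a screen your size can come up empty. More founders may not rescue it. The toxicity you heard about comes from overexpression, and it has not been evident even in bright Gal4-VP16 fusion lines. The evidence covers one backbone and the mechanism is inferred, so the embryo test matters. Gal4-FF with its own start codon works well.

1. Inject about 25 pg of plasmid with and without 25 pg of transposase mRNA, running any alternative beside Gal4-VP16.
2. Image at three days with identical settings. Embryos without transposase should be dark. With it, nearly all should have fluorescent cells, and 20–30% should show bright or widespread expression. Redesign a dim vector now.
3. Raise the brightest 20–30%. Budget about seven screened founders per line, so perhaps ten lines for you, and update that from your first crosses. If N founders give nothing, the 95% upper limit is about 3/N lines per founder.
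4. Cross founders directly to a UAS tester of another color. True gene traps activate both reporters. Enhancer traps, which may approach half of your candidates or more, activate only the built-in one.
5. Identify insertions by inverse PCR or 5′ RACE, and confirm an in-frame fusion linked to fluorescence.
6. Measure residual wild-type transcript in homozygotes, since anything from almost none to about a third may remain.
7. Retest fading lines against the tester, because the built-in reporter can be silenced while Gal4 stays active.

Expect this kind of trap to miss proteins with signal peptides.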